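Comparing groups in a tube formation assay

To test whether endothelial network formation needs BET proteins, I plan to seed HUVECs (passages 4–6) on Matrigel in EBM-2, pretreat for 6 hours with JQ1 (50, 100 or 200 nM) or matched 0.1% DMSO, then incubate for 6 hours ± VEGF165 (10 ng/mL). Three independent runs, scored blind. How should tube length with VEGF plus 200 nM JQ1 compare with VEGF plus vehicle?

JQ1 displaces BET proteins from acetylated chromatin, reducing transcription that supports endothelial migration and VEGF responses. Twelve hours of total exposure is enough for this to affect network formation.

An off-target action could also shorten tubes, but it would have to be substantial at 200 nM. That concentration is in the range of JQ1's BET binding and well below those at which other bromodomains are appreciably engaged. Extensive nonspecific killing is also unlikely at this dose and duration. The inactive enantiomer, (−)-JQ1, would strengthen the attribution without changing the prediction.

Timing could limit the effect, because HUVECs begin forming cords on Matrigel during the six hours before VEGF arrives. However, JQ1 is present during that assembly too, so an early start is more likely to narrow the difference than abolish it. The groups without VEGF will show how much inhibition concerns basal network formation.

Total tube length should be lower with VEGF plus 200 nM JQ1 than with VEGF plus vehicle, with a less connected network and probably smaller reductions at 50 and 100 nM. That result would support a requirement for BET proteins in full network formation.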